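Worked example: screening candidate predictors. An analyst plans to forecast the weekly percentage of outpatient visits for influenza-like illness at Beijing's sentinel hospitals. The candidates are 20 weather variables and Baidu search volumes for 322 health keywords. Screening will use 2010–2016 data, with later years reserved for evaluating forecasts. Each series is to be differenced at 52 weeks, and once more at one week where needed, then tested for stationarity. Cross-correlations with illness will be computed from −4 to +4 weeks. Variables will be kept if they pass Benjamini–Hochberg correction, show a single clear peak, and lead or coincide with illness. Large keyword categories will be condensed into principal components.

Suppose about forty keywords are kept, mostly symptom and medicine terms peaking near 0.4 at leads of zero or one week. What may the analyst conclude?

If these keywords later proved useless despite passing every check, where would I look? Shared winter seasonality would be the usual culprit, but differencing at 52 weeks removes most of it. Spring Festival moves between years and alters both searching and outpatient attendance, so some calendar signal survives. However, it affects only a few weeks annually, and I would expect it to favour assorted keywords rather than mainly symptoms and medicines.

Next I would suspect the p-values. Stationary series can still be autocorrelated, and Benjamini–Hochberg cannot repair standard errors that are too small. With about 310 differenced weeks, the nominal standard error of a correlation is roughly 0.06. If both series retained a lag-one autocorrelation as high as 0.8, it would rise to roughly 0.12. A peak of 0.4 would still be over three standard errors from zero, and series differenced again should be much less persistent. Some marginal keywords could be accidents, but I doubt that explains a coherent group peaking at the lags expected when people search shortly before seeing a doctor.

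Finally, I wonder whether searches merely repeat what recent illness figures already reveal. That is possible, and the forty terms probably carry only a few independent signals. But principal components address their redundancy, and added predictive value is what the reserved years will test. That test stays clean as long as the selection and component loadings come only from 2010–2016.

I would conclude that the screen has done its job. These keywords track departures from the usual seasonal illness pattern, moderately and at the same time or about a week ahead, and are reasonable candidate predictors. Same-week terms suit nowcasting, while leading terms may offer a week's warning. The analyst can proceed to the later years, comparing against a model based on illness history alone and using only data available at each forecast date.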